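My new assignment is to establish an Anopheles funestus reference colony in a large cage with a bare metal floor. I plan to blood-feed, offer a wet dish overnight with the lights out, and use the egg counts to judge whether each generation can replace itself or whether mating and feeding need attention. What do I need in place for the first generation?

Everything I decide will rest on that dish, so I need to know whether it catches the eggs. Laboratory Anopheles gambiae often lay on the reflective aluminium floors of large cages when the dish is dark. That need not carry over to funestus, but if it does, I could discard scarce founder eggs while trying to fix perfectly good mating.

I'll clean the floor before the first two collections and search it each morning. A nearly empty floor means no change. If I find eggs in any number, I'll keep a faint lamp on the dish all night, starting just bright enough to show it. Gambiae can be collected that way, though I have no firm expectation of the gain here.

I'll alternate lit and dark nights, with the same dish position and a clean floor, and calculate dish/(dish + floor). Whether darkness or the metal itself is responsible, that fraction tells me what to do. If stray eggs appear and lighting improves it, the lamp goes into the colony protocol.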